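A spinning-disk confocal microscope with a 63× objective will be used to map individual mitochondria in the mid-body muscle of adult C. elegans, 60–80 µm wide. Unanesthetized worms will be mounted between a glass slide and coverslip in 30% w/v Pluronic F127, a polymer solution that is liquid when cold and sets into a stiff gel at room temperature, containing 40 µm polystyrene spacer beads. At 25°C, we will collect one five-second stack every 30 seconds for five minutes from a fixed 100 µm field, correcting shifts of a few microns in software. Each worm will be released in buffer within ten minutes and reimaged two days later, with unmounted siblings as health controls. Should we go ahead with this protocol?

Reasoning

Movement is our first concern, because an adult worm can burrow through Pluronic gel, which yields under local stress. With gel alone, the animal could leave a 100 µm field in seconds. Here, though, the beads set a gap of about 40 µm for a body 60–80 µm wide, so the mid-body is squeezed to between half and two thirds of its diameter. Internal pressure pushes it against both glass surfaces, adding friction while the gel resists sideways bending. That should slow the animal, but by how much? We need to go from crossing the field in seconds to moving only a micron or two per stack. Even a fivefold reduction would leave us far short, and registration cannot readily undo bending between planes.

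Here argument has to give way to the limited experimental evidence on these mounts, because we know neither the friction nor the worm's thrust. A 40 µm gap often lets an adult shift by a few tens of microns per stack. Near stillness tends to require pressing it to half its width or a little below, which for our animals means about 30 µm. Short sessions at that spacing are usually well tolerated, although confinement for hours can fragment mitochondria.

We should therefore replace the beads with 30 µm ones and keep our prompt release and health controls. Worm behavior in this gel varies somewhat from lab to lab, so a short pilot time-lapse should confirm that mid-body landmarks stay within a few microns. With that change, usable maps and recovery both seem likely.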